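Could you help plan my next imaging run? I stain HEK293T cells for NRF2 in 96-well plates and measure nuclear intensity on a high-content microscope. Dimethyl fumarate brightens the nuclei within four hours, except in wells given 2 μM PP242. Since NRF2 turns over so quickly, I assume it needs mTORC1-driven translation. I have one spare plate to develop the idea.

Spend that plate testing whether mTOR is involved, since rapid turnover does not establish it. PP242 can abolish induction in these cells when Torin1, rapamycin and starvation do not, suggesting an off-target action. Reports are limited and conflicting, so check with your activator.

Plate those four treatments and vehicle, with and without dimethyl fumarate. Prioritize Torin1, a chemically distinct active-site inhibitor, dosed to match PP242's suppression of phospho-S6K and phospho-4E-BP1. Compare each nuclear NRF2 increase with vehicle's. Pursue mTOR if Torin1 reproduces the block. If PP242 stands alone, report a probable off-target effect.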